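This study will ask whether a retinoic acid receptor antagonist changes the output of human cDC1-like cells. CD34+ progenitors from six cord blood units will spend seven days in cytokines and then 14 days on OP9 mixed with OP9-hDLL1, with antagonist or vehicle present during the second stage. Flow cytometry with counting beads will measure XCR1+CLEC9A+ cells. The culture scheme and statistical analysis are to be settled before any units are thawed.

The two-stage culture will be retained. Its feeder-free stage fails when progenitors come from non-mobilized adult blood. Those cells yield more when plated directly on human bone marrow stromal cells with OP9-hDLL1, although that advantage differs among labs and needs a local comparison. Our progenitors come from cord blood, which expands in cytokines and then produces cDC1-like cells on OP9/OP9-hDLL1, so the established protocol applies.

1. Thaw each unit separately and record viability, CD34 purity and the number of live progenitors seeded.
2. Expand for seven days in the laboratory's usual cord blood cocktail. Divide the final live count by the starting count to obtain that unit's expansion factor.
3. Seed growth-arrested OP9 and OP9-hDLL1 at the usual ratio one day before transfer, using one feeder preparation for both treatments.
4. Distribute equal numbers of expanded cells into triplicate antagonist and vehicle wells. Match solvent concentrations and randomize well positions.
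5. Feed on the normal schedule, renewing cytokines and treatment together, and harvest after 14 days.
6. Add counting beads and gate live, single, human CD45+ cells to exclude the mouse feeders. Set XCR1 and CLEC9A gates with fluorescence-minus-one controls while blinded to treatment.
7. Calculate cells per well as gated events multiplied by beads added, divided by beads acquired. Divide by the expanded cells plated and multiply by the expansion factor to obtain yield per original progenitor.
8. Average the triplicates, because the cord unit is the independent replicate. Take the log of the antagonist-to-vehicle yield ratio for each unit, then back-transform the mean and its 95% t interval.
9. Report total live yield and marker-positive percentage as secondary outcomes, to help distinguish a general growth effect from a change in composition.

We will proceed with pre-expansion and the OP9 mixture for all six units, and judge the antagonist by the paired yield ratio and its interval.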